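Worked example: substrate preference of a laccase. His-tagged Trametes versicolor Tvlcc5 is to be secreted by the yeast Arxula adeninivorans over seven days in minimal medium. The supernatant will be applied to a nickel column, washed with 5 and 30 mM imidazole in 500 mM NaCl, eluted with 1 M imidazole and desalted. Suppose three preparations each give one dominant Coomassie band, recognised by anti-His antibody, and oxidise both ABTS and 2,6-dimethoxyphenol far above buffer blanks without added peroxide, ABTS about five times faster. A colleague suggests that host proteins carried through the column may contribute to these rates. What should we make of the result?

Your assays respond to the coloured products of oxidation, so any oxidant or suitable enzyme could contribute, and a buffer blank doesn't exclude host proteins. It helps to ask what this preparation would do if Tvlcc5 were absent or inactive.

A host peroxidase would need peroxide, and you added none and supplied no obvious substrate for generating it. Free metals and other small oxidants should largely be removed by washing and desalting. That leaves a host multicopper oxidase. Yeasts do have these, but the familiar ones are membrane-bound ferroxidases with modest activity on phenols. To explain your rates, one would have to be released into minimal medium, stay on nickel through 30 mM imidazole and high salt, and then rival the dominant protein while being a minor component. At a few percent of the protein, it would need roughly ten times the specific activity of Tvlcc5 to contribute substantially. That is unlikely against a Trametes laccase on two classic laccase substrates. Without active Tvlcc5, I would expect rates close to the blanks.

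The fivefold ratio deserves a little care because the products absorb differently, and the substrates have different pH optima and affinities. Make sure the rates are converted with the appropriate extinction coefficients and stoichiometry. Faster oxidation of ABTS is, however, entirely ordinary for a fungal laccase.

I would take the result as showing that you have active recombinant Tvlcc5, which oxidises both substrates and handles ABTS about five times faster at your assay pH and concentrations. Host carry-over is unlikely to alter that. An empty-vector supernatant taken through the same column would document the point, but the interpretation needn't wait for it. A broader claim about catalytic efficiency would require kcat/Km for each substrate.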